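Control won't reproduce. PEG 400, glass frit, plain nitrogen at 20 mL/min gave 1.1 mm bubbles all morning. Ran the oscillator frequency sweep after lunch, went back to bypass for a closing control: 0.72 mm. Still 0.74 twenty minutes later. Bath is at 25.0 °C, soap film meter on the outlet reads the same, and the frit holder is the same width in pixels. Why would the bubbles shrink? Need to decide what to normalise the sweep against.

Normalise against the morning's 1.1 mm. Most likely the oscillator's reverse pulses drew PEG into the pores, wetting and narrowing them. In viscous liquids this can last half an hour or possibly until the frit is dried, so a stable 0.74 mm doesn't mean recovery. The cause isn't certain, so check in this order:

- Clamp off the oscillator completely, in case pulses leak through on bypass.
- Look for more bubbling sites than this morning. The same flow through more pores gives smaller bubbles.
- Clean and dry the frit, then restart on bypass in the same PEG. A return to 1.1 mm supports carryover.
- Otherwise try fresh PEG, since absorbed water or tubing contaminants can shrink bubbles.

Report the closing control separately, since using it would understate the oscillator's effect. Earlier frequencies may also have affected later ones, so for final numbers, start each repeat with a clean, dry frit, record all steady controls first, then randomise the frequencies.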